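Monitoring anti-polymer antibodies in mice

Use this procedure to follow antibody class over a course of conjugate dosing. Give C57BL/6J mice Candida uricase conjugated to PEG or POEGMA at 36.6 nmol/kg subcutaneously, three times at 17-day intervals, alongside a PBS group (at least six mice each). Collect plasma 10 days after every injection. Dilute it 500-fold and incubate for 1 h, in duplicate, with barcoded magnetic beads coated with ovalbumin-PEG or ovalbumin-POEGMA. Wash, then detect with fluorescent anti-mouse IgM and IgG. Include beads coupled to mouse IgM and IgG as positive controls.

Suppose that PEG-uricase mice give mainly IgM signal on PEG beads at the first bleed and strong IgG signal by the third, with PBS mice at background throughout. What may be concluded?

If your reading turned out to be wrong with all these controls behaving, I would look first at what the antibodies recognise on the beads. The immunoglobulin beads show that detection works, and the PBS mice show that naive plasma is clean, but neither proves that induced antibodies bind PEG itself. Your mice will probably make anti-uricase antibodies, but presenting the polymer on unrelated ovalbumin largely removes those from the measurement. A shared linker could contribute, although a small attachment group is unlikely to account for a strong signal when long, repetitive PEG chains are exposed. General stickiness is also unlikely at a 500-fold dilution. Low signal from the same plasma on ovalbumin-POEGMA beads would argue against carrier binding, and competition with free PEG would confirm specificity.

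The other step those controls cannot see is competition within the sample. Conjugate remaining at day 10 could occupy antibodies, and abundant IgG could displace IgM on the beads. To fake your pattern, residual drug would have to hide a strong early IgG response while leaving IgM detectable. That is unlikely to be the main explanation, since early IgM followed by IgG is what repeated exposure to PEG on a foreign protein should produce. These effects could lower the measured amounts, especially late IgM, but would not create the late IgG signal.

You may conclude that PEG-uricase induced an anti-PEG response that was predominantly IgM at day 10 and had developed a strong class-switched IgG component by day 44. This is consistent with T-cell help supplied by the uricase, although you have not tested that directly. Compare each class with itself over time, because the two detection reagents do not give equivalent mass readings. Whether the antibodies accelerate clearance, and whether POEGMA avoids such a response, depend on clearance measurements and the POEGMA group's own results.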